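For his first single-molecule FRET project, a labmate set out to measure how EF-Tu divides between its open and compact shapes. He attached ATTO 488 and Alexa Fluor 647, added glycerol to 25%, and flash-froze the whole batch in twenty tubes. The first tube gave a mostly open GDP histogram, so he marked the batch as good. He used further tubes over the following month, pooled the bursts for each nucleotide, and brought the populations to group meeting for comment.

The weak point is that one tube was allowed to certify the other nineteen. Labeled EF-Tu frozen exactly this way can emerge with a substantial population at E = 0.9–1, and it does so unpredictably. Pooling hides which tubes were affected.

Those molecules are easily taken for compact protein. From E = 1/[1 + (R/R₀)⁶] with R₀ = 53 Å, the open state at 62 Å lies near 0.28 and the compact state at 41 Å near 0.82, where its upper tail overlaps the artifact. An artifactual fraction f raises the compact fraction from p to f + (1 − f)p. Purely as arithmetic, f = 0.12 would make 25% look like 34%.

His most useful move is to label a small new batch just before his next session, preferably from recent protein, and never freeze the working portion. It should stay on ice, shielded from light, until he measures it at the earliest opportunity.

He should prepare one sample with GDP and another with a nonhydrolyzable GTP analog, each containing 0.5–1 µM protein and 10 mM nucleotide. Both need two hours at 37 °C, because newly added GDP gives a higher compact reading, possibly through contaminating GTP. He should then dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA and record replicate references.

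The remaining tubes become backups. Every session and every thaw should start with GDP, where the open majority makes excess high FRET conspicuous. If the fraction of doubly labeled molecules above 0.9 exceeds the reference by more than fresh replicates differ, he needs newly labeled protein. A cutoff would sacrifice true compact molecules. His old GDP runs can be checked individually in the same way.

Finally, the analog must still shift the population toward compact, and the result must hold over at least three measurements from two purifications. The artifact's cause and frequency, any protection by nucleotide, and shelf life on ice all remain unestablished, so his controls must decide when to relabel.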